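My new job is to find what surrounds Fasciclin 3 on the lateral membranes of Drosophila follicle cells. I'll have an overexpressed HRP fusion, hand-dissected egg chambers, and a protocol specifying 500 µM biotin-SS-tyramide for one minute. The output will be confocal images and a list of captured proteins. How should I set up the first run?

A rushed list could pass off distant matrix proteins as Fasciclin 3 neighbours. That protocol labels mostly basement membrane with lateral baits, and clean controls won't expose it. Whether travelling radicals or stray HRP are responsible is unresolved, but a gentler reaction helps regardless.

I'll cut the substrate to 10 µM, incubate for 30 minutes, and quench after one minute in 1 mM peroxide. Then I'll image bait and biotin from apex to base, below detector saturation. I'll start the pull-down once most of the biotin follows the bait.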